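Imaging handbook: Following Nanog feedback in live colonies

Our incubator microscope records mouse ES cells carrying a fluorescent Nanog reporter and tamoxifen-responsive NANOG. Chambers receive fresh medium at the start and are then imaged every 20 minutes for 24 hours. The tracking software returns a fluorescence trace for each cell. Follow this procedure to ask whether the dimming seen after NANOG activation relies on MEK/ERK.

The customary test is to film in 2i, but ERK may then be active for most of the movie. CHIR99021 lets phospho-ERK re-emerge about 8 hours after feeding despite 1 µM PD0325901, including in uninduced chambers.

1. Film the decisive chambers in serum/LIF with only PD0325901 added. This keeps phospho-ERK low and prevents the autorepression still visible in 2i.

2. Include drug-free, CHIR99021-only and two-drug chambers to distinguish the inhibitors' effects. Adapt all cultures for two passages.

3. Lyse sister wells at 1, 4, 8, 12, 16 and 24 hours, and blot phospho-ERK and total ERK side by side. Reports from different groups conflict, so check the timing yourself.

4. Confirm induction and image uninduced partners in each medium, since weak induction and shifted baselines distort comparisons. Plot 1 − (induced/uninduced) over time, using background-subtracted medians from three or more biological replicates.

5. Infer dependence if dimming stops under sustained suppression but continues where phospho-ERK re-emerges. Corroborate with 2 µM SU5402 without CHIR99021. Dimming demonstrates independence only when suppression lasts the entire recording.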